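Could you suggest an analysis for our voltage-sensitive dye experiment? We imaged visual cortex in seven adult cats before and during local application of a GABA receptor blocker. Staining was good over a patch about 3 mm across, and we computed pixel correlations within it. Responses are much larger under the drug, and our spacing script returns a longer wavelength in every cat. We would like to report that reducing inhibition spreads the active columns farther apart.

Each of your maps is the cortex's correlation pattern multiplied by the outline of the stained patch. If disinhibition makes the whole patch respond together, that outline becomes the main spatial feature. A wavelet script can then fit its edges and return a long wavelength, so losing the pattern could look like widening it.

Start by making a dummy map for each cat, with constant correlation inside its analysis outline. Process it with unchanged settings. Should the script remove the mean, build the dummy from a smooth, nonperiodic decay plus matched noise.

Next, test measured against dummy wavelengths, paired by cat, separately for baseline and drug. Report both wavelengths and the confidence interval of each difference. Check broadly filtered maps for repeated patches and a rebound in correlation with distance. Cropping clearly modular maps to your outlines will show whether 3 mm leaves enough room to recover their spacing.

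Claim wider spacing only if both conditions remain patchy and separate from the dummies. If the drug condition fails, write that spacing could not be established during blockade. Columns might still lie beneath the widespread response.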